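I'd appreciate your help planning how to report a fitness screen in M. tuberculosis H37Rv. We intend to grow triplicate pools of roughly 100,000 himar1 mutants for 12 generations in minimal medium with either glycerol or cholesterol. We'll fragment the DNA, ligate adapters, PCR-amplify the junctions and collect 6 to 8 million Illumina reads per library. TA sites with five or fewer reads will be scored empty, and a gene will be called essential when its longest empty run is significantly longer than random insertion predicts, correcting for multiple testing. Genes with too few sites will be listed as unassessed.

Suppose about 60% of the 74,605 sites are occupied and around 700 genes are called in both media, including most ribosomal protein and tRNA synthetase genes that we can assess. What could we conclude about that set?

You could report those roughly 700 genes as a core set required for in vitro growth of H37Rv on both glycerol and cholesterol. Here, essential means that insertion mutants die or grow too poorly to be recovered during library construction and outgrowth.

With 40% of sites empty, one might wonder whether the gaps are just incomplete sampling, but your test accounts for that. Ten consecutive empty sites have a chance probability of roughly 0.4 to the tenth power, or one in 10,000, at a given position, and longer runs quickly become rarer. Genes too short to give such evidence are listed as unassessed. Depth is also ample, averaging roughly 150 reads per occupied site, so the five-read cutoff should discard few healthy mutants.

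Recovering most assessable ribosomal protein and tRNA synthetase genes shows that the method finds what it should, and about 17% of the genome is a plausible total. Give each gene's site count, longest empty run and adjusted P value, with the unassessed genes listed separately.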